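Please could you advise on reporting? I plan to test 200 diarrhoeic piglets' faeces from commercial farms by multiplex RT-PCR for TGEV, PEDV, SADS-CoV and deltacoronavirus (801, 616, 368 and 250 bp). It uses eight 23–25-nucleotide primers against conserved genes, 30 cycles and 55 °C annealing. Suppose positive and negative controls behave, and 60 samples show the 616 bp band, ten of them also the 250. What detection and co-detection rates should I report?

Reading bands against controls assumes that a product of the same size has the same identity. Your faecal samples differ from those controls by containing pig, bacterial and other viral nucleic acids, perhaps including rotavirus, kobuvirus and astrovirus. A clean negative control cannot exclude amplification from that background, so this error would not simply cancel.

To mislead you, though, two primers would have to bind an unrelated template in opposite orientations, with well-matched 3′ ends, and amplify efficiently within 30 cycles at a spacing that mimics a target. With 23–25-nucleotide primers at 55 °C, an occasional stray product is possible, but repeated bands at just 616 or 250 bp are unlikely. Conservation of a gene within a coronavirus does not imply that unrelated viruses share it. It would take ten false calls to move the PEDV rate by five percentage points. The smaller deltacoronavirus count is more sensitive to error, but its occurrence alongside PEDV is biologically familiar. Sequencing a few products would be reasonable confirmation, and I would expect it to agree.

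Faeces can also contain inhibitors and less target than the positive controls. This could hide some weak positives, but acutely diarrhoeic piglets generally shed these viruses heavily, so it is unlikely to change the pattern. Calling your figures detection rates covers that limit.

Report PEDV in 60/200 samples (30%, approximate 95% interval 24–37%) and deltacoronavirus in 10/200 (5%, approximately 3–9%). Co-detection is 10/200 (5%), representing 16.7% of PEDV-positive samples and all deltacoronavirus-positive samples. PEDV alone accounts for 50/200 (25%). Assuming no other bands appeared, TGEV and SADS-CoV were not detected, and overall positivity is 30%, with 140 samples negative for all four. State that these rates describe the diarrhoeic piglets sampled, and give the number of farms, since clustering within farms would widen the intervals.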